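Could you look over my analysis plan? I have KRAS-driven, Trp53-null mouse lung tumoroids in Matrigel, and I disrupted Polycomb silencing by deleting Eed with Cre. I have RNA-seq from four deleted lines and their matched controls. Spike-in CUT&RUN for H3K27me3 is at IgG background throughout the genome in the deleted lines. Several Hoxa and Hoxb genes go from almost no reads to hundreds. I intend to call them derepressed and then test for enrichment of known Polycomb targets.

A Polycomb target can stay silent after a knockout if its promoter keeps H3K27me3. That matters in Ezh2-null lung tumoroids, where residual methylation, possibly maintained by EZH1, persists at Hox promoters. Those cultures induce lineage genes such as Foxp2 and lack the Hox response of monolayers.

You deleted Eed, which PRC2 needs whether it contains EZH1 or EZH2, and your calibrated maps show no remaining mark. There is no protected set of methylated promoters to allow for, so your conventional plan is appropriate.

1. Fit deleted versus control expression, including the parental line as a blocking factor.
2. Report the significant Hox increases with their normalized counts, since near-zero control values make the exact fold changes imprecise.
3. Rank all adequately expressed genes by the test statistic, and run your Polycomb target enrichment.
4. Annotate induced genes with the promoter peaks from your control tumoroids to identify likely direct targets.

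Hox genes that were marked in controls and are now clearly transcribed can be called derepressed, just as you propose.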